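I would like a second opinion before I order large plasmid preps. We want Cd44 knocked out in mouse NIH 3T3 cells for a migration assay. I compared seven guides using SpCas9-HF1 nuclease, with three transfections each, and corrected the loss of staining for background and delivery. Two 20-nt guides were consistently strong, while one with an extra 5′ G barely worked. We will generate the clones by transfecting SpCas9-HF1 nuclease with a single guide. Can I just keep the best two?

Yes, keep those two. Discarding poor cutters is risky when you screen with a nuclease and then edit with paired D10A nickases, because a weak guide may perform well in a pair. Your clones will be made with the very nuclease you tested, so your ranking applies directly, including the low place of the extended guide. Transfect each leader separately, confirm editing by sequencing across its cut site, and then isolate and genotype clones. If you need only one guide and they are tied within replicate variation, let predicted off-targets decide.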